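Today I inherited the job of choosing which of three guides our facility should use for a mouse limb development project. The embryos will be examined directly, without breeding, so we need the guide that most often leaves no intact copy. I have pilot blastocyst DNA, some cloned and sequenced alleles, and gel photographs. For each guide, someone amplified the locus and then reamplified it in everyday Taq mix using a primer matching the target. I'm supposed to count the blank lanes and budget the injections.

Counting now could pick the wrong guide. Tiny indels can give bands at 1.5 mM MgCl₂, so an excellent guide that mostly makes one-base insertions could come last, and I'd budget for too many animals.

Each primer pair therefore needs two tests on wild type and known mutants, with one-base changes represented. One is an annealing gradient in the everyday mix, since hotter reactions can discriminate at 16–30 cycles. Reports on that are inconsistent, so I'll verify it myself. The other is a series at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, with equal template and 200 µM dNTPs throughout. I'm looking just above wild-type failure for three successful wild-type repeats and empty mutant lanes. A slim window around 0.8–1.0 mM can hold for 40–45 cycles and still catch mosaics with about 1% wild type.

Evidence on blastocysts is thin, so I'll check template mixtures at comparable input. After that I'll rerun the pilot, leave embryos without outer products uncalled, sequence the candidates and rank the guides.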